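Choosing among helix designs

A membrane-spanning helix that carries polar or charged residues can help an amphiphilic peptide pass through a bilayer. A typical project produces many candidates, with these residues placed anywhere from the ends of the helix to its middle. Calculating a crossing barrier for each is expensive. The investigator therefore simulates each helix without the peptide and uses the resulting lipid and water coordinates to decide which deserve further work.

Polar residues near the bilayer midplane lower the density of lipid tails there without admitting water, and this depletion makes crossing easier. Water penetration is greatest for residues at intermediate depth, whereas the barrier generally continues to fall toward the center. A ranking by hydration or thinning can thus discard the best candidate. Measure the tails as well as the water.

Begin by simulating every design and a fully hydrophobic reference, such as polyleucine, for at least a microsecond in identical bilayers, with replicas. Eliminate designs that leave the transmembrane state.

Next, average two counts over time. T is the number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the membrane center vertically. W is the number of water beads within 2.5 nm laterally and 2.0 nm vertically. For off-center residues, examine the leaflets separately too.

Plot both of the following against residue depth:

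Dry disruption = T(reference) − T(design)

Wet disruption = W(design) − W(reference)

Counts may differ by just a few percent, so judge each gap against replica errors. Give priority to dry disruption and use wet disruption to distinguish similar candidates. Dryness is never grounds for rejecting a central design. Where differences are unresolved, choose the deeper residues.

This ranking is a practical inference, and experience across laboratories is mixed. Verify it with free-energy calculations on the shortlist, ideally adding the wettest design, and calibrate any combined score against your own barriers. For a single fixed peptide, the free energy of its transmembrane state relative to its adsorbed state provides a cheaper check.

Neither count detects helix–peptide attraction, which matters when aromatic content or polar patch compactness varies. Support comes from a narrow set of modified Martini 2 conditions, so recheck the cutoffs in other models or membranes. Do not assume transfer to charged, nonhelical, or pore-forming peptides.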